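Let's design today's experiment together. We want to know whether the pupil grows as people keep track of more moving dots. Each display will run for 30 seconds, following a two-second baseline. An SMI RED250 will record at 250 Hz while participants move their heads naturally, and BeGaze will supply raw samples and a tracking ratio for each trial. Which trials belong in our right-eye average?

The customary answer is to keep everything above 80%, and its flaw is that the ratio treats blink time as successfully tracked. When this tracker records head-free, long losses of pupil signal are labeled as blinks, and many such trials sail through. You can see almost 100% while about a third of one eye's signal is gone. For us, that would be ten seconds.

So open the untouched right-eye samples. Count those with a diameter above zero and no blink label. Divide by what you expected, which is 7,500 for our display and 500 for its baseline. That is your coverage. Next, find the longest blink, remembering that real ones take a few hundred milliseconds. Do both for every trial and every baseline.

If normal blinking accounts for the shortfall, keep your usual screen and blink removal. Otherwise, add rules. I can't promise these are the best numbers, but they are usable. Reject trials containing a blink over 5,000 ms, and demand baselines with at least 200 valid samples and no blink over 500 ms. Because short gaps add up too, judge the survivors on their coverage.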